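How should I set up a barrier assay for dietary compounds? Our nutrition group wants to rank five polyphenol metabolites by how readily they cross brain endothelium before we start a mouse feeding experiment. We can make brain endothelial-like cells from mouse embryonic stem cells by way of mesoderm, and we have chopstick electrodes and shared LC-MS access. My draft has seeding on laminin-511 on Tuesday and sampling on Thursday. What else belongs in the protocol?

Best answer: Move the sampling to the following Tuesday or Wednesday. Two days suits many human stem-cell models, but your cells need about a week. Expect resistance on day 3 to be less than half its eventual 350–400 Ω·cm². On Thursday, leakage could make all five metabolites look similarly permeable.

Change the coating too. Although brain endothelium secretes laminin-511, collagen IV/fibronectin gives roughly twice the resistance.

1. Coat 12-well PET inserts (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin.
2. On day 0, seed strained cells at 1 × 10⁶/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. Underneath, use equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 at seeding.
4. Replace the medium daily. Keep the retinoic acid, or resistance will stay around 100 Ω·cm² or below.
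5. Follow TEER, which is (resistance − blank resistance) × area. Do not abandon the batch over low values on days 2–3.
6. Sample on your plateau, within days 5–10, using inserts of at least 300 Ω·cm². Reserve the LC-MS for afterwards. Include cell-free inserts and a non-transported marker close to your metabolites in size.
7. Calculate Papp = (dQ/dt)/(A × C₀) from the receiver accumulation rate, area and donor concentration, then use 1/Pe = 1/Papp − 1/Pblank.

The 300 cutoff was used for antibodies, so verify it for your small molecules. Sodium fluorescein should give a Pe near 2 × 10⁻⁵ cm/min in a mature layer.

This guidance rests on one line in one laboratory, so first run a TEER time course with yours, trying laminin-211 alongside. The cells are also partly epithelial in character, which means your ranking will need confirming in the mice.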